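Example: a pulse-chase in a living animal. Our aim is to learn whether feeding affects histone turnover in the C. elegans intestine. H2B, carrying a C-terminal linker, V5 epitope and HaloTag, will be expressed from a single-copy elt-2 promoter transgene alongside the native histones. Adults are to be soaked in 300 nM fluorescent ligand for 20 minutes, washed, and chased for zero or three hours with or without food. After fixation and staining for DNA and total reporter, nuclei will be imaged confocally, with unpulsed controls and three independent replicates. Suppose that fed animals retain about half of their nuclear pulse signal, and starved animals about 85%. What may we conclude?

The tag could conceivably keep H2B out of chromatin, leaving you measuring free protein. However, H2B generally tolerates bulky C-terminal fusions, and single-copy expression is unlikely to swamp deposition. Most of the reporter would have to remain free to change the interpretation, and you can check that it follows the pattern of your DNA stain.

The soak briefly deprives worms of food, but does so equally in both groups. Fixation and staining are also shared, and the dye is covalently attached. Bacteria do have a second effect, helping to flush residual ligand from the gut, so starved worms might keep labelling for longer. That would have to add about 35% of the starting signal to explain your gap, which is unlikely after a brief, dilute pulse and washing. Adult intestinal nuclei do not divide, so division cannot dilute the label.

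You may conclude that starvation slows the loss of tagged H2B from intestinal nuclei, supporting feeding-dependent histone turnover. Assuming exponential decay of integrated nuclear signal, the rough half-lives are 3 hours with food and 13 hours without. Those rates describe the reporter and may differ for native histones, and they do not establish the route of removal.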